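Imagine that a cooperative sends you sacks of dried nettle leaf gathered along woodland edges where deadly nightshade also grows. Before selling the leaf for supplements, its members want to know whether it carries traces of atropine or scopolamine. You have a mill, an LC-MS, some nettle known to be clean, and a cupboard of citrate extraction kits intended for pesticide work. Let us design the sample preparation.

Most of you would follow the kit leaflet and pour water on the powder before adding acetonitrile. For tropane alkaloids in spiked tea, that habit costs a substantial part of the signal, and nettle may well behave similarly.

Think about charge. The fraction of a base left uncharged is 1/(1 + 10^(pKa − pH)). Put in 9.8 for atropine, 7.6 for scopolamine and a buffer pH of 5 to 5.5, and both come out more than 99% charged. Offer those ions a water layer and they will probably stay in it while you collect the acetonitrile. Water may also draw out substances that suppress ionization.

So keep the leaf dry. Weigh 2.5 g, add isotopically labeled versions of both alkaloids, and pour in 20 mL of acetonitrile. Vortex for a minute, then shake for thirty. Those choices of solvent and shaking time are the ones to remember.

Next comes about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5. Vortex another minute and spin for five at roughly 3,600 × g. Mix 6 mL of the liquid with 150 mg of primary secondary amine and 900 mg of magnesium sulfate, and spin again. Blow down 5 mL with nitrogen at 40 °C, take it up in 250 µL of methanol, and filter.

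Now, the evidence is slim, and validation extends only to green tea. Run your clean nettle with and without water, keeping the acetonitrile equal. For each version, divide the raw area from a pre-extraction spike by that from an equivalent post-extraction spike to get recovery. Divide the latter by a matching solvent standard to reveal suppression. Use water only if those numbers justify it, and ignore isotope-corrected recovery, which cancels the very loss you are seeking. Finally, nightshade tissue may hold its alkaloids more tightly than a spike is held, so cross-check contaminated leaf using acidified aqueous methanol.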